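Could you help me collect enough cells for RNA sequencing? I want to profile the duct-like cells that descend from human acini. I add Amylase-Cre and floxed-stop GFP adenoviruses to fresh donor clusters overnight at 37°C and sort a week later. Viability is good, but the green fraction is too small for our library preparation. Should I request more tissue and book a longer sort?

A cell turns green only if its amylase promoter is still active once the vectors arrive, and warmth rapidly shuts that promoter down. Cold holds the acinar state while allowing adenoviral transduction, so change the temperature before scaling up. On isolation day, give each virus at 100 infectious units per cell in serum-free medium for a full night at 4°C. Then wash, add medium with 5% serum and culture at 37°C until sorting. Budget for roughly a quarter being labelled. The evidence is limited, so check against a warm aliquot from that donor.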